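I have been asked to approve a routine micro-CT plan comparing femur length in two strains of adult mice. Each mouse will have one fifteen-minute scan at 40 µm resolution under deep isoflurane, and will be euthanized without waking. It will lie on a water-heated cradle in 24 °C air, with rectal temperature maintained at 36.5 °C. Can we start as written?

The warming catches my eye, because a small heated area is making up for losses from a whole body. That forces the contact well above core temperature. On a conventional cradle, a mouse's underside can reach 44–47 °C while its rectal reading is normal, and the same may well happen here.

To spoil a result, though, that heat needs some route to the quantity being measured. In a pain experiment it has one, since it excites nociceptors and may suppress responses to the test stimulus. Our quantity is the length of an adult bone, laid down over months. A quarter of an hour of hot skin can't change it, and the mice will have no later session for it to affect.

I'll approve the plan with the usual cradle and rectal monitoring, and book the scans.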